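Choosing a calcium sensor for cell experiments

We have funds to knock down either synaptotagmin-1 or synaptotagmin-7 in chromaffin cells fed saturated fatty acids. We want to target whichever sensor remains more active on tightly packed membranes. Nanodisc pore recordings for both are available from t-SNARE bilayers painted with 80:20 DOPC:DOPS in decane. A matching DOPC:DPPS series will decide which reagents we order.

1. Disperse each lipid mixture in water at 30 mM. Decane dissolves too little DPPS, so painting could leave synaptotagmin-1 looking active and misdirect the order. DOPS alone cannot reveal the effect of tight packing.
2. Combine 5 µL with 1 µL of t-SNARE liposomes so that protein and lipid arrive together.
3. Deposit this on the aperture by drying under vacuum for one hour with the cup horizontal.
4. Mount immediately, add buffer inside, and press on the top, since the deposit plugs the opening.
5. Fill the cis chamber and brush lipid-free decane across the hole to let the hydrated lipid seal it.
6. Flush cis to clear debris, then verify thinning by capacitance and a steady, quiet baseline.
7. Record both sensors in both identically prepared membranes, with and without 0.5 mM free calcium. Only synaptotagmin-7 should respond in DPPS. If synaptotagmin-1 also responds, question incorporation before ordering.
8. Treat the choice as provisional, because DPPS content is only inferred and cellular cholesterol may remove the packing barrier.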